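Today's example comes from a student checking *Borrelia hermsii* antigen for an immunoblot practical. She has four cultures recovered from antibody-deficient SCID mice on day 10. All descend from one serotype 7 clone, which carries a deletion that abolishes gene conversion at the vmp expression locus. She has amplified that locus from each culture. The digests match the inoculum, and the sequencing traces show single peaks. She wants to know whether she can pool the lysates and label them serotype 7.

She can. Recall when day-10 material does cause trouble. Ordinary *B. hermsii* changes serotype by copying a silent vmp gene into its expression locus. That happens spontaneously, so variants accumulate beside the founder even in a mouse with no antibodies. With such a strain, you would expect most day-10 cultures to be detectably mixed. You would harvest earlier and choose the day with a pilot, since the evidence for undetectable switching on day 3 comes from immunocompetent mice.

Now look at her clone. It cannot carry out gene conversion at that locus, so the process that would supply those variants is missing. Ten days of growth gives her more cells of the serotype she started with, and her digests and traces agree with that expectation.

She therefore has no reason to repeat the work with an earlier harvest or to pay for deep sequencing. She pools the four lysates, confirms the protein by immunoblot as she would for any antigen batch, and writes serotype 7 on the label.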